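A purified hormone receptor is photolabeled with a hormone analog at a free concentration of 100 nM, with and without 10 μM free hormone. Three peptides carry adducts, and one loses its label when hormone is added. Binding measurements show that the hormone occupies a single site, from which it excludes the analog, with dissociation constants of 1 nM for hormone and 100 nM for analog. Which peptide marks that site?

Labeling tracks probe occupancy. With free probe P, free hormone L and dissociation constants Kp and KL, the empty, probe-bound and hormone-bound states have weights 1, P/Kp and L/KL. Dividing probe occupancy with hormone by occupancy without it gives (1 + P/Kp)/(1 + P/Kp + L/KL).

Real sites can escape protection when a weak parent faces a tighter probe, or when both fit together. Here the hormone binds far more tightly and excludes the probe. The ratio is 2/10,002, so labeling at its site should vanish. Choose the protected peptide, as usual.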